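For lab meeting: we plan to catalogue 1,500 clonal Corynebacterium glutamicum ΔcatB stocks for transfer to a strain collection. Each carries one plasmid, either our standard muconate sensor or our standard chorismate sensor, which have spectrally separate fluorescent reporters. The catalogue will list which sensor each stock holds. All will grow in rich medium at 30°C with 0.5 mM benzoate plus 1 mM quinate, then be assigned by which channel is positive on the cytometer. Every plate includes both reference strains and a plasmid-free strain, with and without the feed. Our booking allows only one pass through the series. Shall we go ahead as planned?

I only need to identify which of two reporters each stock carries, so I am looking for something that would light the wrong channel or leave a whole class of stocks dark.

Benzoate is converted through catechol to muconate, which accumulates without CatB. Quinate enters at dehydroquinate and dehydroshikimate, from which it can feed chorismate synthesis or be degraded through protocatechuate. That degradation branch does not need CatB, so I see no new dead end from combining the feeds. Both concentrations are also low for an organism this tolerant of aromatics.

Could one feed interfere with the other sensor? Some cross-activation or shared regulation is conceivable, and it would matter if I were measuring metabolite concentrations. Here, though, each clone has one plasmid and can make only that plasmid's fluorescent protein. A sensor responding to the wrong metabolite still gives the right colour. The reporters are spectrally separate, and the plasmid-free strain defines autofluorescence with the feed present.

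The most plausible failure is a weak chorismate signal, because rich medium could dampen aromatic synthesis while much of the quinate is catabolized. But these are established sensors, C. glutamicum generally uses mixed carbon sources together, and assignment requires only fluorescence above the plasmid-free background, so even a reduced response should suffice. Both references, with and without feed, show that separation on every plate, including the first, so a general failure would be apparent before the single pass was spent. A stock that grew poorly or lost its plasmid would be negative in both channels and remain unassigned, since neither identity is inferred from the absence of the other signal.

I see little risk of wrong catalogue entries, and the existing controls cover the realistic ways of losing signal. I would go ahead as planned.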